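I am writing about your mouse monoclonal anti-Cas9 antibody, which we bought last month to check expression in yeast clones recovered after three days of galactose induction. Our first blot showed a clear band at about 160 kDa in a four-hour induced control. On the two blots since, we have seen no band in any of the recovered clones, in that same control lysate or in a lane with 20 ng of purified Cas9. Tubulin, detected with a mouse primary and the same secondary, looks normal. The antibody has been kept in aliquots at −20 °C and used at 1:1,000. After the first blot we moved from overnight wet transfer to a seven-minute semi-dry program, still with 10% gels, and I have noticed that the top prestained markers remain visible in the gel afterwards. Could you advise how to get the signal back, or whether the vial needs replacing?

The most likely cause is poor transfer, so I would not replace the vial yet. The top markers left in the gel suggest that Cas9, at 160 kDa, is staying there too, while the much smaller tubulin transfers normally.

Please return to your overnight wet transfer, typically 30 V at 4 °C. A 7.5% gel and buffer containing 10% methanol and up to 0.05% SDS will also help. If you need semi-dry, use a high molecular weight program. Include both positive controls, then stain the membrane with Ponceau S and the gel with Coomassie to check that large proteins have moved.

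To test the antibody meanwhile, spot 20 and 100 ng of purified Cas9 onto nitrocellulose and probe with a fresh aliquot at 1:1,000. A signal shows that it is still active. If the spots are blank, or the controls remain negative after a good transfer, send us the images and lot number so we can look into a replacement.

Your recovered clones may be negative even once the controls return. Glucose switches off the GAL promoter, and three days of cutting can select for cells that have lost Cas9 expression. Regrow them in raffinose and induce with 2% galactose for four hours before lysis, then check any that remain negative for the cassette by PCR.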